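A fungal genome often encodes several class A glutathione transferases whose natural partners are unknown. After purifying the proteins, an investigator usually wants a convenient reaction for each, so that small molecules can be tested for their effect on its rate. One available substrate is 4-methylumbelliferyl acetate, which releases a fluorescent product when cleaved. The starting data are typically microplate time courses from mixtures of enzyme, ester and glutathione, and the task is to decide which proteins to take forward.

Such data alone undercount usable enzymes. These proteins can cleave the ester slowly without glutathione, and adding it makes some faster and others undetectable. Assay each at 2 µM with 200 µM ester for an hour, both without glutathione and with 5 mM. Because glutathione itself attacks the ester, each condition needs a separate enzyme-free blank. An initial slope clearly above its own blank in either condition counts as activity. Ligand binding is then measured as inhibition of the glutathione-free reaction. Few species have been examined, so verify this behaviour for each new isoform.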